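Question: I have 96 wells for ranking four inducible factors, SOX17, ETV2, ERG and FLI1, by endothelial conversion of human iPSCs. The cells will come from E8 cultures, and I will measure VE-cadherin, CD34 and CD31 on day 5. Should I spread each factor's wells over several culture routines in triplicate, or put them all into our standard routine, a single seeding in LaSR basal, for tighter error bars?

Best answer: Your second option repeats one background condition many times. Replication reduces scatter, but any disadvantage that the background imposes on a candidate is repeated in every well. You can end up very sure of an order that a different background would overturn.

Your standard routine can penalise two of these factors in different ways. For ETV2 the medium matters: conversion of about 30% in LaSR basal can become more than 90% in plain DMEM/F12. For SOX17 the single seeding can matter, since sparse replating can turn a few percent VE-cadherin positivity into more than 40%, although lines differ. Neither effect has a settled explanation, so I can't predict ERG or FLI1. Any of the four might look undeservedly weak.

Take the first option, and spend it on base medium and passaging. Cross LaSR basal, mTeSR and plain DMEM/F12 with undisturbed or replated culture. Three induced wells and one uninduced well for each combination make 24 per factor, which fits exactly. Replate on day 2 with Accutase, at about 18,000 cells/cm² on laminin-511 fragment, adding 5 µM Y-27632 and keeping doxycycline present. Read the three markers separately, since SOX17 gives little CD31 without FGF2, and rank the factors only once all six conditions are in.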